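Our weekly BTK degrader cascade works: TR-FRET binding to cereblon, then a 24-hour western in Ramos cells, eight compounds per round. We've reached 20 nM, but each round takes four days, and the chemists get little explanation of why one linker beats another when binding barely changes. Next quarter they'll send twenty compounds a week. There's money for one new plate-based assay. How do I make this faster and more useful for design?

Spend the money on a HiBiT degradation assay for endogenous BTK, ideally in Ramos. It replaces the slow western and gives degradation rates, which often separate linkers that look identical at 24 hours.

1. Start the knock-in now or buy a validated line, allowing about two months if you make it. If editing stalls, a BTK TR-FRET or AlphaLISA lysate kit works in unmodified cells, at a higher cost per well.
2. Validate against eight to ten existing compounds spanning your western potencies.
3. Run ten-point, threefold dilutions from 3 µM in duplicate, reading at about 2, 6 and 24 hours. Twenty compounds fit on two 384-well plates per time point, with results the next day. Include DMSO, your 20 nM lead and a parallel 24-hour viability plate.
4. Repeat your existing cereblon TR-FRET with saturating BTK added, if you can get the protein. A shift in affinity estimates cooperativity, which binary binding misses.
5. Keep westerns for the best two or three compounds each week.

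Give the chemists DC50, Dmax, early loss and cooperativity alongside each linker, and ask for matched pairs changing one feature at a time. Faster degradation with higher cooperativity suggests a better ternary complex. If cooperativity is unchanged, suspect cell exposure or ubiquitination geometry, and compare cellular levels by LC-MS for those pairs.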